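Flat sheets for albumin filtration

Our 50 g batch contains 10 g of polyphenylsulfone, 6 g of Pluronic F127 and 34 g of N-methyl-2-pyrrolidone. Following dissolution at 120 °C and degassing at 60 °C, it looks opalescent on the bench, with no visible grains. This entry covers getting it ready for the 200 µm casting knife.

1. Skip further warming, because this recipe stays two-phase from 20 °C until the solvent boils.
2. Stopper the flask and chill it to about −16 °C, since cold favours mixing. Gelling is harmless. Overnight is a starting guess, which you can refine with aliquots.
3. Leave it stoppered on the bench to reach 20–25 °C. This excludes condensation and avoids heat that would undo the treatment.
4. Confirm that it is clear and free of lumps. Remaining haze calls for longer chilling.
5. Cast promptly on unheated glass, because the clarity depends on separation being slow to restart.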